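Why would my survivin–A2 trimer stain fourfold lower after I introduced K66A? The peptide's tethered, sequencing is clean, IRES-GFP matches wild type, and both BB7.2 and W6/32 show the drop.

K66A has most likely destabilised the trimer. Lys66 contacts the peptide near its N-terminus as well as the TCR, and tethering doesn't guarantee that a peptide stays seated, especially a modest binder like some survivin epitopes. IRES-GFP only shows that the transcript is expressed, while loss of two distinct antibody epitopes suggests less folded protein at the surface.

I'd work through it in this order:

1. Compare surface and permeabilised staining, ideally with a tag or a blot to measure total protein. Also try an overnight incubation at 26 to 28°C. Preferential recovery of the mutant supports instability.
2. If you want a TCR-blind control, restore K66, since K66A can leave residual recognition anyway. Try V152E first (mature heavy-chain numbering), which can abolish recognition while still expressing well. It borders the groove and may behave differently with your peptide, so keep more exposed positions, such as R65A or Q155A, alone and together, as fallbacks. Check both staining and activation at high expression, because silencing depends on the clone.
3. If you need K66A, try a disulfide trap (Y84C plus a cysteine at the second linker position), or methionine at peptide position 2 if the native anchor is suboptimal. Make the same change in the comparator and confirm that it is still recognised.

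Until expression matches, don't attribute weaker T cell responses to a lost TCR contact. As a stopgap, titrate down the wild-type plasmid or sort for equal BB7.2 staining.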